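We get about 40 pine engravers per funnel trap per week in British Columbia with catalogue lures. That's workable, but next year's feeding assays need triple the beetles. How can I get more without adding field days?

The surest route is to hang more traps along your existing route and improve the lure at the same time. Forty a week suggests the system works, so I'd double the traps and look to bait and placement for the rest. Keep them at least 20 to 30 m apart, preferably beside fresh pine slash or recent thinning, and away from trees you want to keep.

Check whether your lure contains lanierone as well as ipsdienol. If it doesn't, adding it is the cheapest likely gain, although the response varies regionally. Pine engraver populations within British Columbia also differ in which mirror-image form of ipsdienol they prefer. Racemic is a sensible default, but ask the supplier about a blend for your area, particularly in the southeast. Compare the candidates with your current lure in five or so blocks, rotating positions each visit, and switch to the winner after three or four weeks. Avoid ipsenol and verbenone, which reduce catches.

Since you need beetles fit to feed, look at losses in the cup too. Checkered beetles come to the same lures and can eat many engravers in a week. A coarse screen that lets engravers drop through helps, as do drainage, shade and crumpled paper towel. Have the traps out before the first warm spring days so you get the overwintered flight.

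If you can't add traps, or catches still fall short, rear the difference. Leave freshly cut lodgepole pine bolts, about 50 cm long and 15 to 20 cm across, beside a lure for two or three weeks, then collect them on a routine visit. Wax the ends and cage them at about 25°C. Brood should emerge in roughly four to six weeks, often a hundred or more from a well-colonized bolt. Staggered batches give you a steady supply of known age, but record each beetle's source, because newly emerged and flown beetles may feed differently.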